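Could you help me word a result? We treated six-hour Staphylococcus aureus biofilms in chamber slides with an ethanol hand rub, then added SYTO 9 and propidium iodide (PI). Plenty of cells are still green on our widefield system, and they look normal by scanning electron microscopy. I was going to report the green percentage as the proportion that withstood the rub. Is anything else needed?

That percentage could count damaged cells as survivors. SYTO 9 also attaches to the cell's edge and resists replacement by PI there. Cells that have seemingly lost their nucleic acids end up as green rings without PI, and your system shows them as ordinary dots. Electron microscopy cannot settle this, because damaged cells often look normal.

For now, describe survival among imaged cells as no more than the green percentage, and damage as no less than the red. Findings elsewhere are mixed, so test your own green cells as follows.

Most importantly, take treated, untreated and killed samples to a structured illumination microscope. View each channel alone, then divide the number of PI-free cells with green interiors by the total, counting both red interiors and hollow rings as damaged. Look out for red shells on green cells, because widespread extracellular staining would undo both bounds.

Next, image one field after each addition of DAPI, PI and finally SYTO 9, which goes last because 405 nm light excites it too. Empty cells should emerge only then, as rings. Back any survival claim with colony counts.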